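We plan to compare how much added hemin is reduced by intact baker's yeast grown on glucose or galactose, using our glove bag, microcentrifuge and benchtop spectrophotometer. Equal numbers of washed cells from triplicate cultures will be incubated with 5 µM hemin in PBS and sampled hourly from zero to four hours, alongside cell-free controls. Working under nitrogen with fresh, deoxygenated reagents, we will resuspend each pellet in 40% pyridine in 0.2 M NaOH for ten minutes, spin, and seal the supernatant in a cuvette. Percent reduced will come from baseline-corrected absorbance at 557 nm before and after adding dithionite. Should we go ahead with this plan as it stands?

The absorbance at 557 nm reports reduced pyridine hemochrome, whatever the source of the heme and whenever it was reduced. Nitrogen, deoxygenated reagents and sealed cuvettes deal reasonably with reoxidation, while the cell-free controls address reduction by the buffer and reagents. Neither accounts for material contributed by the cells.

That contribution depends on the carbon source. Glucose represses respiration, whereas galactose-grown yeast contain more cytochromes, whose heme will enter the extract and absorb at or near 557 nm. One milliliter of 5 µM hemin contains only 5 nmol, and only the cell-associated fraction is measured. As a rough estimate, a hundred million cells might contain a few tenths of a nanomole of their own heme, enough to matter if little hemin binds. The zero-hour sample helps, but the redox state of this background need not stay constant over four hours in PBS.

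More seriously, pyridine and NaOH disrupt cells and release thiols, NADH and other reductants. Pyridine coordination makes ferric heme easier to reduce, and ten minutes in alkali without oxygen gives it the opportunity. Millimolar intracellular glutathione alone would supply tens of nanomoles from that pellet, exceeding the added hemin. Equal cell numbers do not ensure equal reducing capacity after growth on different sugars. Subtracting time zero cannot reliably correct this, because hemin binding and reductant pools both change during incubation. Dithionite supplies the total but cannot reveal when reduction occurred.

The plan should therefore not proceed as it stands, because there is a substantial risk of reading extraction chemistry as reduction by intact cells. First run a pilot on both cultures, incubated without hemin for zero and four hours, extracting paired pellets with and without ferric hemin added in the pyridine reagent. The unspiked pellets give the endogenous background, and the spiked pellets reveal reduction during extraction. Proceed with background subtraction only if the spike stays essentially oxidized, since otherwise this extraction cannot answer the question.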